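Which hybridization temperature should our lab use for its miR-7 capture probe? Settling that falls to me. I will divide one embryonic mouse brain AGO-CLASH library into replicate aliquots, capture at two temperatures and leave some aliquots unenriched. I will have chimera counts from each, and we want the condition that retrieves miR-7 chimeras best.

If I were picking degradation triggers to test in fibroblasts, I would be wary of these counts, which poorly distinguish triggers among conserved, well-paired sites. Labs' results differ there, so I would look at known triggers first.

Here, though, I only need to know how well the probe retrieves chimeras, and counting them answers that. I will calculate miR-7 chimeras per million reads for each aliquot, with no pairing filters, and divide by the unenriched value. We will use the temperature that gives the higher enrichment across replicates.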